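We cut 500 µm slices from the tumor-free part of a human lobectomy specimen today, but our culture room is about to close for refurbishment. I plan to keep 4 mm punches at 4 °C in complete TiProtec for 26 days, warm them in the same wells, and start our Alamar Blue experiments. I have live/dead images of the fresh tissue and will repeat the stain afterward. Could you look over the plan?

Alamar Blue signal arises when cells metabolically reduce the dye, whereas live/dead images mainly reflect intact membranes. Stored lung can therefore stain well while doing very little. With TiProtec's iron chelators, expect roughly half the activity of chelator-free slices at three weeks and a fifth at four, despite little difference at two.

For your 26 days, leave out both deferoxamine and LK 614.

Rest the slices overnight in culture medium and measure a baseline. Store punches in 500 µL with 1% penicillin/streptomycin, without changes. Rewarm them in that solution for three hours at 37 °C, then assay triplicates for two hours in warm, phenol-red-free DMEM/F-12. Percent retained activity is 100 × (stored − blank) / (baseline − blank).

The evidence is limited, so randomize a few punches from the same slices into complete solution and compare activity on day 26. Even without chelators, expect to lose about half. If you can borrow an incubator and begin within two weeks, do so.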